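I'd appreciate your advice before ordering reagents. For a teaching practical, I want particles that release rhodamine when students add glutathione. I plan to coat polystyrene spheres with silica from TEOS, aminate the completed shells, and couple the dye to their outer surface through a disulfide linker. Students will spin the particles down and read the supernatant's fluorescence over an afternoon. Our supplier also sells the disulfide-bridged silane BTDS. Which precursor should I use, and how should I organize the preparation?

Use TEOS, just as you planned. BTDS would deserve attention if your dye were trapped beneath a shell that had to break open. In that situation, even a small share of TEOS can stop the coating from dissolving, and because labs report mixed outcomes, you would test any blend against BTDS alone. Your dye goes on after the shell is complete, however, and hangs from an exposed disulfide. Cutting that linker frees it while the silica stays intact.

Here is how I would proceed.

1. Grow the shells by your normal TEOS procedure. Wash away leftover precursor and confirm that the spheres redisperse well.

2. Aminate the surface and wash again, so that free aminosilane doesn't consume your linker.

3. Couple the linker and dye according to the supplier's instructions. Keep reducing agents out of these buffers, and avoid Tris if the coupling uses an NHS ester. Protect the particles from light.

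4. Wash until the supernatant's fluorescence is low and steady. Rhodamine can adsorb to silica, and loosely held dye would otherwise look like release.

5. Give each group two equal portions of particles in buffer near pH 7.4. One receives fresh glutathione, for which 10 mM is a reasonable start, and the other receives buffer. Adjust the glutathione stock's pH first, since it is acidic.

6. Have students withdraw well-mixed aliquots at intervals, pellet the particles, and read the supernatants against dye standards in the matching buffer. They should dilute any sample that exceeds the linear range.

7. Subtract the dye found in the buffer control at each time to obtain the amount released by reduction.

Tell the class to expect a pellet at the end, as intact spheres are what make the free dye so easy to separate. Order the TEOS, aminosilane and dye linker, and make your usual shells.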